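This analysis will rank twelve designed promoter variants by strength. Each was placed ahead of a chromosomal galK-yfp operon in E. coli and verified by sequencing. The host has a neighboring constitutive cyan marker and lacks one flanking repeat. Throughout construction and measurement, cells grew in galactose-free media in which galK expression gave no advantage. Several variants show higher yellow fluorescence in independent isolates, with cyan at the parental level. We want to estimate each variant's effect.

These strains were never selected for higher galK expression. An unchanged marker becomes misleading when such selection enriches rare duplications that contain the useful gene but omit its neighbor. Nothing here would enrich them, and independent isolates of the same design agree. We will therefore attribute the yellow increases to the engineered promoters, without additional dosage assays. For each isolate, we will subtract background, normalize to cell density and divide by the parental value. Variants will be ranked by mean fold change, with uncertainty estimated across isolates.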